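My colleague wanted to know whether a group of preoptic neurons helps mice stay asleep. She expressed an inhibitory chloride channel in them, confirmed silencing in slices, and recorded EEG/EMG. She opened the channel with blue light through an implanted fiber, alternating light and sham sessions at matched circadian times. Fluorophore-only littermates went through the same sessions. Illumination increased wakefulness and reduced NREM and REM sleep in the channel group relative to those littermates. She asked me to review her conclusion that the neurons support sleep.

Her reading is reasonable, and she can proceed with her usual analysis.

More wakefulness with less NREM and REM sleep deserves a second look when the chloride channel is GluCl and ivermectin is used to open it. At 10 mg/kg intraperitoneally, that drug can produce the whole pattern in mice with no functional channel. A vehicle comparison then confuses the drug's action with silencing. Such experiments need drug-treated controls and a validated dose, with 5 mg/kg as the first candidate, since 2.5 mg/kg may be too little.

Her channel was opened by light. The mice received no ivermectin, so there is no ivermectin dose to validate and no reason to add a drug-only group. Her littermates already account for surgery, viral expression and illumination.

She should calculate the light-minus-sham change for each mouse, compare those changes between groups, and report the estimate with its confidence interval. If the interval supports the difference, she can conclude that these neurons help maintain sleep under the conditions tested.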